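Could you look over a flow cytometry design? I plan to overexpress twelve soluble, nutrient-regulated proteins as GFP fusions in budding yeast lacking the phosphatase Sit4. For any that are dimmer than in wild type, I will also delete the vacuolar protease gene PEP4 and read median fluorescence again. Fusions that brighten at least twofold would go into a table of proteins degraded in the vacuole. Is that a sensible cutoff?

No cutoff can support that heading, because your cytometer reports brightness without location. In yeast lacking Sit4, deleting PEP4 strongly raises the overexpressed adaptor Aly2-GFP, yet the recovered protein is cytoplasmic, and GFP builds up in the vacuole neither with nor without Pep4. Your twelve proteins may behave differently, but any that act like Aly2 would enter the table with no evidence of reaching the vacuole.

Put each hit under a microscope. Stain vacuoles with 15 μM CMAC dye and inspect individual wild-type and sit4Δ cells, each with and without PEP4.

Where GFP collects in vacuoles, first try blotting for the protease-resistant GFP remnant near 27 kDa, using a tagged, endocytosed transporter as a positive control. If vacuolar breakdown explains the dimming, free GFP / (free GFP + full-length fusion) should rise in sit4Δ and drop without Pep4. Where the regained signal is cytoplasmic, measure mRNA and protein decay before calling it stabilization.

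Title the table "Fusions increased by PEP4 deletion", and mark as vacuolar substrates only those showing both entry and Pep4-dependent cleavage.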